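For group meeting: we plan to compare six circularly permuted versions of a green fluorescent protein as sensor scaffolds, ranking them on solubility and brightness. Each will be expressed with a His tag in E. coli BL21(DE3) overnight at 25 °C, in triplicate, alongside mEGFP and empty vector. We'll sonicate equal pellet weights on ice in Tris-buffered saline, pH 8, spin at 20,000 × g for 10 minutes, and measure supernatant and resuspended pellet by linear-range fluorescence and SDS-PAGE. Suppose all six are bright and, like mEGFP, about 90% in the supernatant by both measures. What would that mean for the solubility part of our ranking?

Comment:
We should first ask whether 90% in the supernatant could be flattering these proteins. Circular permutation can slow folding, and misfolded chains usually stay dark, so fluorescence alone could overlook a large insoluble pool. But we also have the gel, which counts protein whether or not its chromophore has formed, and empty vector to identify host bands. Both measures, though, depend on the same separation. Would an aggregate still pellet after we had sonicated it? Fluorescent proteins can stay bright while aggregated, and finely dispersed pieces would pass as soluble in either assay.

Whether this matters in real lysates can be learned only by experiment. Limited data suggest that sonication flatters aggregating variants and that mild detergent extraction separates them better, though results differ between labs.

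We would leave solubility unranked on this result and check our own six. We'll lyse parallel pellets in B-PER without sonication, using mEGFP to confirm good lysis, and compare the percentages extracted. Variants that fall well behind it will rank lower as likely aggregators. If none does, we'll accept the tie.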